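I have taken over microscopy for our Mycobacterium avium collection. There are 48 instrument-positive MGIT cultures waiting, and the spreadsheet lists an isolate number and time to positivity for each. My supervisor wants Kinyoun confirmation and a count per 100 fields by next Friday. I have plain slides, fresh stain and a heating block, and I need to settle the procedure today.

The essential step is to give the smears UV-C after heat fixation and before staining. If I only heat them, much of each smear will leave with the rinses, and I will undercount or miss real positives. Albumin holds poorly after heat alone but becomes a good adhesive once irradiated. It probably cross-links into a film, though that is unproven.

1. I will check that the tubes received OADC. Roughly 0.5% bovine serum albumin is enough, with no centrifugation or added adhesive. For any washed cells, I would try adding that concentration.
2. I will spread 30–50 µL thinly across a 1 cm circle and air-dry it completely.
3. The slides will spend 2 hours at 65°C.
4. They will then lie uncovered and face up in a crosslinker for 10 minutes at about 3.5 mW/cm². My fallback is at least 4 hours under the germicidal lamp with the biosafety cabinet closed.
5. I will do the normal Kinyoun stain, handling the cells as potentially alive.

If our crosslinker has a different output, I will aim for 2.1 J/cm². Seconds equal 1,000 times that dose divided by irradiance in mW/cm², so 5 mW/cm² would need 420 seconds.

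Before the full batch, I will run a triplicate time series from one tube, giving every slide a partner covered with dark paper. A retained film looks hazy after staining and a lost one looks clear, but medium alone also leaves haze. I will therefore code the slides, count 100 fields at 1,000×, and take the shortest exposure that keeps abundant, well-stained rods.

I expect a deeper red background, with more debris and contaminants. False-positive rates are unknown, so each batch gets an uninoculated medium slide. UV can weaken the staining, which dense cultures may hide, so sparse ones need their own validation. I also cannot assume this beats coated slides, serum adhesives or chemical fixatives.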